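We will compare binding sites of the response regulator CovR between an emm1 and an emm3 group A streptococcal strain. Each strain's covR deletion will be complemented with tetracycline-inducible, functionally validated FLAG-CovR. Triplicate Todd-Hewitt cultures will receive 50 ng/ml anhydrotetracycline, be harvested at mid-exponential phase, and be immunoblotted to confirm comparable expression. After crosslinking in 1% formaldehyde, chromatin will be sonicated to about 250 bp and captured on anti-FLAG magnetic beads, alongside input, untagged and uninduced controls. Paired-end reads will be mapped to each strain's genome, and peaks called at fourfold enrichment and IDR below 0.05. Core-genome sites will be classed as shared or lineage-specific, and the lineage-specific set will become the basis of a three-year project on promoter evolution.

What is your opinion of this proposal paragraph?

A CovR peak depends on the protein being made, phosphorylated, bound to DNA, crosslinked and recovered, so a strain difference at any of those steps could look like promoter evolution. Your immunoblot covers production, and the covR deletions remove competition from untagged protein. Streptococcal immunoglobulin-binding proteins could carry material onto the beads, but the untagged controls should expose that. Mapping to each strain's own genome and comparing core sites deals with most spurious differences from prophages or mismatched reads.

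Phosphorylation is the step left unmeasured. It promotes CovR dimerisation and strengthens binding at many promoters, and it depends on CovS and the accessory protein RocA. Serotype M3 strains characteristically carry a truncating rocA mutation, which leaves less CovR phosphorylated than in an emm1 strain with intact signalling. Complementing covR does not repair this. An ordinary immunoblot merges both forms into one band, so your strains could show identical expression while holding quite different amounts of active regulator. Functional validation of the tag would not exclude this either.

Sites that need abundant phosphorylated CovR could then clear fourfold enrichment in emm1 and miss it in emm3, even where the DNA sequence is identical, although results differ between labs on whether phosphorylation differences hide sites in this way. Because that difference would be reproducible, it would pass the IDR filter, and none of your controls would flag it. You could spend three years studying promoters whose apparent specificity comes from one upstream mutation.

I am fairly confident this is a serious risk, although I cannot predict how many sites it affects, and I would make two changes before submitting. First, measure the phosphorylated fraction by Phos-tag immunoblot in both strains under your exact induction and harvest conditions. Second, include an emm3 derivative with rocA repaired in the ChIP comparison, after confirming your isolate's rocA and covS sequences. Build the evolution project on sites that remain lineage-specific once phosphorylation is comparable, and treat those that disappear as probable consequences of altered signalling.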